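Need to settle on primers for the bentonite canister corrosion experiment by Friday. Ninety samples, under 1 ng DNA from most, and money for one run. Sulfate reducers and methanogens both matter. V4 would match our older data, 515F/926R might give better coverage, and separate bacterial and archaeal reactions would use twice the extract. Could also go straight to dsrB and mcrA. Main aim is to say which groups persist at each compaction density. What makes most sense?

I'd use V4 with the updated Parada 515F and Apprill 806R primers. It covers most sulfate reducers and methanogens, matches your older data, and suits scarce, damaged DNA. 515F/926R is better if extra taxonomic resolution matters more than continuity. Separate archaeal reactions only pay if methanogens prove very rare, while dsrB and mcrA sequencing would miss everything else.

1. Before Friday, check your expected genera against the primers in SILVA TestPrime.
2. Pilot a few extracts neat and diluted 1:5 to check inhibition. Spike spare clay with known cells too, because bentonite binds DNA strongly.
3. Use 2 to 5 µL of template per 25 µL reaction, about 0.4 µg/µL BSA, and one cycle number throughout, usually 30 to 35.
4. Include starting bentonite, extraction blanks for each batch, PCR blanks and a diluted mock community. Randomize densities across batches, and order more than 96 unique dual indexes.
5. Sequence at 2x250 with 15 to 20% PhiX, including blanks with no visible band. Methanogens can appear in extraction blanks, and contaminant lists mainly cover bacteria, so compare their exact variants and counts with your blanks before saying they persist.
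6. Reserve half of each extract, blanks included, for 16S, dsrB and mcrA qPCR. Copies per gram will show whether a group declined, which proportions cannot, and can reveal methanogens that sequencing misses.

DNA from dead cells can last in clay, so detection alone won't establish survival. If you have fresh material, add most probable number cultures for both groups at each density.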